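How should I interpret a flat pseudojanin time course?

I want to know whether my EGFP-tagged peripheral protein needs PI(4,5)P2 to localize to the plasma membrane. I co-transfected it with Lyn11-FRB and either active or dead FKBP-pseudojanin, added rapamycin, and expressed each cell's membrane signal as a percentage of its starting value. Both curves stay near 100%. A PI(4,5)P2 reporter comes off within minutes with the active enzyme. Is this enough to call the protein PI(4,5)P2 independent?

Not yet. Lyn11-FRB can itself reduce a protein's membrane localization before you add rapamycin. Your dead-enzyme cells also contain this anchor, and normalizing turns any reduced baseline into 100%. You could be watching a small, tightly bound remnant. The reporter only establishes that the lipid was depleted.

1. Start with the comparison that matters most. Without rapamycin, image your protein alone, with the anchor, and with the full system. Image free EGFP separately. Match expression, total DNA and time after transfection, and give lipid reporters their own wells, since they can displace the protein too.

2. Calculate L = 100 × M/(M + C) from mean membrane and cytosolic intensities. Compare these values without baseline normalization, and look at any membrane structures your protein usually forms.

3. Work out what complete release would leave on your plot: 100 × L(EGFP)/L(baseline). If EGFP scored 16 and your baseline were 20, the curve could only fall to 80%.

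4. If the anchor lowers L, try less of it or another tether. Neither fix is guaranteed, so verify that localization recovers and rapamycin still releases the reporter.

5. Check your negative result without the anchor. Co-express the protein with constitutively active 5-phosphatase IV for about 14 hours, alongside inactive-enzyme and protein-only controls. A PI(4,5)P2 reporter should leave the membrane while a phosphatidylserine reporter stays.

Loss with only the active enzyme supports lipid dependence, although it could reflect recruitment, assembly or indirect effects of long depletion. Test direct binding on PI(4,5)P2 vesicles with and without phosphatidylserine. If the anchor leaves L unchanged and well above EGFP, your original curves stand as a test of retention over minutes.

Evidence for this interference is thin, and its mechanism and frequency are unknown. Oligomerization or membrane insertion could also give flat curves, so let your own baseline images show whether the anchor matters.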